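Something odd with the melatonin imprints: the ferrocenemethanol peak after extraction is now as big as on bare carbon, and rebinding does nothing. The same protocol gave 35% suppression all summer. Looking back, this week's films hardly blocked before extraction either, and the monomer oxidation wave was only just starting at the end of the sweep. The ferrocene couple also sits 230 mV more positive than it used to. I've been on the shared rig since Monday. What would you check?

Check the reference electrode on the shared rig first. Ferrocenemethanol's potential should hardly move, so a 230 mV shift means your potential scale has moved. Your sweep now effectively stops 230 mV early, just as the monomer starts to oxidize. That leaves almost no film, which explains the poor blocking, the bare-carbon peak and the absent rebinding.

The likeliest cause is a different or faulty reference, such as a silver wire in place of your usual electrode, the wrong filling solution, or a dried-out or damaged Ag/AgCl. Swapping between healthy calomel and Ag/AgCl electrodes would account for only about 45 mV. Put the shared reference and your summer one, or another trusted one of the same type, in KCl solution and measure between them with a multimeter. They should agree within about 10 to 20 mV. If they don't, check for bubbles and a blocked frit, refill with the correct solution and soak overnight, or replace the electrode.

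If they agree, look for a potential offset or reference conversion in the software, and check that the leads are connected correctly. Then run a CV of ferrocenemethanol on clean carbon. The midpoint should be around +0.2 V against Ag/AgCl in 3 M KCl, with a peak separation near 60 to 70 mV. A much wider separation than usual would point to resistance from a poor contact or clogged junction.

If you must use this reference and its offset is stable, move both polymerization limits 230 mV positive, along with any electrochemical extraction and measurement potentials. Recheck the couple before and after each run, because faulty references tend to wander.

Remake this week's films with fresh monomer and melatonin. Start with one, and confirm that the full oxidation wave and your usual blocking return before coating the rest. From then on, keep a reference of your own and log the ferrocenemethanol midpoint each session. Tell the other users too, as their potentials may also be off.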